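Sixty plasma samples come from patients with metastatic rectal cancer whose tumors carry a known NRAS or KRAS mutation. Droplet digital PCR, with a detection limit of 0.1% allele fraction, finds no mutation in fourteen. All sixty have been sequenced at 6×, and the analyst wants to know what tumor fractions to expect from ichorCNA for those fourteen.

Most people would double the limit and predict under 0.2%. But at a diploid heterozygous locus, allele fraction is v = fc/2, where f is tumor fraction and c is the mutation-bearing share of tumor genomes. Thus f = 2v/c, and unknown c removes the ceiling.

Meanwhile, ichorCNA fits depth shifts containing both signal and noise. Low burdens may return zero or stall near 5%, for unsettled reasons. Measure that floor using held-out healthy plasma and independently established low-burden samples. Treat estimates well above it as plausibly real, and compare their profiles with tissue.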